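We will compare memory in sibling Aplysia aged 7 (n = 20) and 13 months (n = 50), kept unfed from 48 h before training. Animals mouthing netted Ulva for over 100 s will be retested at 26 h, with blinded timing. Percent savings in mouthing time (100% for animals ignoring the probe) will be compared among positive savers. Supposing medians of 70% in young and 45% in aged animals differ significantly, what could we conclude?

Let's write savings as the fall in mouthing time divided by the training time. An animal ignoring the probe scores 100%, whether it remembers or simply isn't interested. Could that create our 25-point gap? We would need substantially more unmotivated young animals than aged ones, enough to shift a median. Yet all were fasted alike, all mouthed for over 100 seconds the day before, and all have now gone another day without food. If appetite or responsiveness fails, it is likelier to fail in aged animals, raising their scores and narrowing the gap. That makes it a poor explanation for this result.

Next we look at keeping only positive savers. This raises both medians by dropping animals that showed no improvement. To reverse the overall picture, it would have to remove a much larger share of young animals. More failures among the aged are likelier, which would again make our comparison conservative. We should report the excluded fraction and the number scoring 100% at each age. The unequal group sizes affect precision without creating a difference.

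We can conclude that, among animals that met the training criterion and improved, aged siblings show less savings at 26 hours than young ones, supporting an age-related decline in long-term memory for inedible food. The 70% and 45% describe those selected animals, and the comparison does not separate weaker initial learning from poorer retention.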